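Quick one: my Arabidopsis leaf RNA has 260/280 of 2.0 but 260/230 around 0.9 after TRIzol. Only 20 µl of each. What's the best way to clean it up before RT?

Reprecipitate it with ethanol. A low 260/230 with a good 260/280 after TRIzol usually means leftover guanidinium salt, which this removes well.

Bring each sample to 100 µl with RNase-free water, then add 10 µl of 3 M sodium acetate at pH 5.2, 1 µl of RNase-free glycogen to make the pellet visible, and 275 µl of absolute ethanol. Leave it at −20°C for an hour or overnight, and spin at top speed for 20 to 30 minutes at 4°C. Wash twice with 1 ml of 75% ethanol, spinning for five minutes each time. Spin again briefly and remove the last droplet with a fine tip, since that is where salt lingers. Air-dry for about five minutes and dissolve in 15 to 20 µl.

A small-elution RNA cleanup column is quicker, lets you include DNase treatment, and is the better choice if the pellets were gelatinous, which suggests polysaccharides.

You may not need either for routine RT-qPCR, as modest guanidinium carryover is usually harmless and the ratio is unreliable below roughly 20 to 50 ng/µl. If the RNA is precious, first reverse transcribe one sample at your usual input and at a fivefold dilution. If the Cq values are about 2.3 cycles apart, use it as it is. A clearly smaller gap indicates inhibition, so clean up all the samples alike.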